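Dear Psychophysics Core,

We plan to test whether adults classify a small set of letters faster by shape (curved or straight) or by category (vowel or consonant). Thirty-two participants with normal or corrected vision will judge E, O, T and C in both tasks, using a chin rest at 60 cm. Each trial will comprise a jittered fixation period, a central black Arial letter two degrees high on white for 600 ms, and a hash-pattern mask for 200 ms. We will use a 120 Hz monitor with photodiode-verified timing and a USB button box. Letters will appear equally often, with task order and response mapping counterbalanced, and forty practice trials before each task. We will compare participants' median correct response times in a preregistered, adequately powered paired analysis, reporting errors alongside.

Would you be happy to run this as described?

With only four letters, the first thing to examine is whether the stimuli favour one task for an unintended reason. E is a straight vowel, O a curved vowel, T a straight consonant and C a curved consonant, so the two dimensions are fully crossed. Both tasks use identical images with two letters per response. Differences in ink, familiarity and legibility therefore enter both equally, and neither classification predicts the other.

Carryover could matter, because two letters keep their response button between tasks while two change. However, that proportion is the same under every mapping, and counterbalanced order with forty practice trials should keep interference from systematically favouring either task. Display and button delays are shared and cancel in the paired difference. The mask might penalise the slower judgement if it interrupted perception, but 600 ms is ample for identifying a high-contrast letter of this size.

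O and C resemble each other, and they share a response in the shape task while requiring different responses in the category task. That may well help shape judgements, but grouping by visual resemblance is part of what classifying by shape means. Participants might also learn the four response assignments instead of consulting vowel status on every trial. This would limit a broad claim about stages of letter processing, but your question concerns classification speed for a small set, which the design measures directly. Finally, correct-trial medians could mislead if people traded accuracy for speed differently between tasks, and reporting errors alongside will let you see that.

I would be happy to run this as described. I am fairly confident that none of these risks undermines the comparison for these four letters, so go ahead as planned.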